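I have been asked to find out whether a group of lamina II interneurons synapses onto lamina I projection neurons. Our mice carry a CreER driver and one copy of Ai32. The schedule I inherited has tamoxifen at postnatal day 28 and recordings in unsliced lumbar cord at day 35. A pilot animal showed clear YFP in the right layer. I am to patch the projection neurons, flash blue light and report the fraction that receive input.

Ordinarily I would trust the YFP and start counting responses, but a fluorescent cell may have too little channelrhodopsin to fire. Opsin probably builds up for weeks after recombination. At one week I should expect something like 10 pA and no spikes, so real connections would look absent.

The change that matters most is the calendar. Giving tamoxifen on day 14 keeps the recording age and allows three weeks. That interval rests on one driver, so I will patch labelled cells at −70 mV, measure peak current during a 500 ms light step and plot it against days since induction.

Then I will measure spike probability and jitter from rest at 0.1, 2 and 10 Hz under my mapping light. I cannot borrow a rate. Even with constitutive expression, Nts-Cre cells in unsliced cord often fail at 2 Hz, while calretinin cells in differently lit slices follow 10 Hz, for untested reasons.

Once my cells fire reliably, I will map with ten 5 ms pulses at 0.1 Hz, look for short, fixed latencies and seek confirmation in tetrodotoxin plus 4-aminopyridine.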